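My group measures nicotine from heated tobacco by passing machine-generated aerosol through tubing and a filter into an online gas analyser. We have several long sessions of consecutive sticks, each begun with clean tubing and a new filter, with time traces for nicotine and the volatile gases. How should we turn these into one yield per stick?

The customary choice is to drop the opening sticks as conditioning and average the plateau, but that can underestimate yield. Accumulating condensate can soak up nicotine, making its peak smaller and later, even where cigarettes read steadily.

Instead, plot each stick's integrated yield and nicotine's delay behind a volatile gas such as acetaldehyde. Retain sticks from the start of each session, stopping before the delay grows or yield falls. Three or four is only a rough guide, so follow your traces. Average those within sessions, and report the mean and spread across sessions.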